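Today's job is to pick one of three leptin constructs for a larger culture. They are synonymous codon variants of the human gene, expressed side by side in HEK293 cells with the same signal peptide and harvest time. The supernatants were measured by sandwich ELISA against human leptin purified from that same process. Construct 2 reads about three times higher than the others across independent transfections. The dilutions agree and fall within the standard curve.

Is there any reason to distrust one curve for all three? There would be if I were comparing different proteins. Related variants can give different sandwich signals at equal concentration, even when each antibody alone binds them equally, possibly because capture changes how the second epitope is presented. Then each would need its own standard before I could say anything about yield.

These changes are synonymous, though. All three constructs encode the same amino acids, and the host, signal peptide and process match each other and the standard. The antibodies meet the same leptin in every well, so the calibrator already matches the samples. More signal means more protein.

I will do the ordinary analysis: fit the four-parameter logistic curve, interpolate the wells in range and multiply by their dilution factors. I will average technical replicates within each transfection, then report the mean and spread across transfections. The threefold advantage is reproducible, so construct 2 goes forward to the larger culture.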